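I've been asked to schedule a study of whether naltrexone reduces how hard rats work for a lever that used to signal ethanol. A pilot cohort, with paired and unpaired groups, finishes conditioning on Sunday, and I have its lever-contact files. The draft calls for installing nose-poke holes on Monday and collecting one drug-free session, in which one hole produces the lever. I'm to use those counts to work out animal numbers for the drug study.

Any sample size I calculate depends on having a cue effect for naltrexone to reduce, and Monday alone might not reveal it. With ethanol cues, conditioned reinforcement can be missing from the first test, turn up midway and fade, or wait until the fourth. It may also be limited to sign-trackers, so I'll flag the rats that engaged the lever before seeing any pokes.

I'm booking four daily pilot tests, all without ethanol. For each day I want paired (active − inactive) minus unpaired (active − inactive), from one model of group, aperture and session. I'll fix the contrasts in advance, including sign-trackers versus other paired rats, and correct for their number. The drug study should also span about four tests, since sizing it on the pilot's best day would be optimistic.

Could a short habituation save those days? I can't count on it. The first test can still be null, and masking by exploration is only a hypothesis. Food cues in other labs commonly work in one session with no habituation described. Given that mixed picture, and only one lab behind the delay, the pilot must check our own timing.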